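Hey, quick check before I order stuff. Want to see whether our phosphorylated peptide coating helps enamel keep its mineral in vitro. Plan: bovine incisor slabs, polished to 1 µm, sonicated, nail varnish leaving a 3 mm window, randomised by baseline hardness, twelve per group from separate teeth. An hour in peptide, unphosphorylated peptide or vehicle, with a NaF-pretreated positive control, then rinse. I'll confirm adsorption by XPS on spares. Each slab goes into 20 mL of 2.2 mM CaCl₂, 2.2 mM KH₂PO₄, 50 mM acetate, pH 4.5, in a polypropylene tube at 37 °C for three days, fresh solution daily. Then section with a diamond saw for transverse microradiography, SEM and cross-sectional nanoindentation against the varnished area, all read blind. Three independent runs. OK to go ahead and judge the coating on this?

Let's start with what this acid challenge needs from the specimen. It assumes dense mineral that dissolves slowly in a partly saturated buffer, leaving a lesion we can section. Bovine enamel is somewhat more porous than human enamel and loses mineral faster, so we might worry about eroding the window outright. However, the added calcium and phosphate temper the attack, and three days should give a lesion roughly tens of microns to a hundred microns deep. The varnished area also preserves the original surface height, so any erosion would be visible.

Next we ask whether a peptide film upsets anything. It could desorb at pH 4.5, especially with daily changes, but a coating that washes off in acid has fairly failed the test. Released peptide could bind calcium, yet a thin film on a 3 mm window is negligible against the 44 micromoles of calcium in each tube. The same generous, refreshed volume keeps dissolving enamel from appreciably weakening the challenge. Enzymatic loss of the phosphate groups is unlikely to matter on cleaned slabs without saliva or a biofilm.

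Then we consider whether the coating could fool the measurements. Enamel's own phosphorus would swamp the peptide's in XPS, but nitrogen gives us a usable adsorption signal. A surface film could flatter surface hardness, but we are indenting cross-sections. Sawing and drying can damage softened enamel, though all groups share that handling, and microradiography measures mineral directly while a thin organic layer absorbs almost no X-rays. Finally, fluoride shows whether we can detect protection, the unphosphorylated peptide tests whether phosphorylation matters, and separate tubes prevent carryover between treatments.

I would go ahead as planned. I am fairly confident that the risk of a misleading result is low, because the materials suit the method and the main readout measures what we care about. The result will tell us whether the coating helps enamel retain mineral under this acid challenge in vitro, which is the question you asked.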